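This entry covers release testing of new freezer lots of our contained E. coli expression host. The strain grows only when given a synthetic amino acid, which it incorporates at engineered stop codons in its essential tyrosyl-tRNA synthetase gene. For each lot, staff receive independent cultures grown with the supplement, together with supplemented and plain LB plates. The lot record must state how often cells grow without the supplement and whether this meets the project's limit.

Use the standard LB assay. A parallel medium containing sucrose and magnesium is needed when containment depends on a cell-wall precursor, such as D-alanine or diaminopimelate, because escapees may have weak walls and burst before forming colonies. This host depends on its supplement for a translation enzyme, and its wall-precursor pathways are intact, so that reason for a second medium does not apply.

1. Decide how many cells to plate. The total must exceed three divided by the project's limit, or even blank plates cannot demonstrate compliance.

2. Keep the independent cultures separate. A mutation arising early can fill one culture with escapees, and pooling would conceal that variation.

3. Wash the cells and resuspend them in buffered saline. Supplement carried onto the plates could let dependent cells keep dividing.

4. Spread serial dilutions on supplemented LB. These counts supply the number of viable cells, which optical density alone cannot give.

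5. Spread measured volumes of the same suspensions on plain LB. Use several plates so that a thick deposit of cells does not hide small colonies.

6. Incubate at 37°C and count daily until the totals level off, because escapees may grow slowly. Record the final day so that lots can be compared fairly.

7. Restreak candidates on plain LB. Fresh growth distinguishes true escapees from cells living on leftover supplement.

8. Divide confirmed escapees by viable cells plated for each culture, and report a confidence interval that reflects variation between cultures. If there are no colonies, report three divided by cells plated as the 95% upper bound, since a blank plate does not establish a frequency of zero.

9. Release the lot if the upper bound is below the limit. Record the medium and temperature, because the result describes those conditions and persistence in the intended setting is a separate test.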